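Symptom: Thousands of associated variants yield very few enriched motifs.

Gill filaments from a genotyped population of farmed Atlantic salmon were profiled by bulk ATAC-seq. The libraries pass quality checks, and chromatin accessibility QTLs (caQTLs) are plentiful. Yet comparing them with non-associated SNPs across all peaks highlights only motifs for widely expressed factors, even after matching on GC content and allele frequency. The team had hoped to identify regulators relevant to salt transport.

Likely cause: Gill contains ionocytes, pavement cells, mucous cells, blood cells and others. An ionocyte factor acts at a small minority of peaks, so a tissue-wide test swamps it with unrelated caQTLs and motif matches that do nothing. Covariate matching cannot undo this.

Remedy: Compare caQTLs and controls within one cell type's regions at a time.

1. Find or generate single-cell ATAC data for gill at the same life stage. The fish can come from outside the mapping population.

2. Extract accessible regions for each cell type or state. Where states blend together, fit a topic model and threshold its region probabilities. Confirm accessibility in the expected cells, remove batch topics, and hold broadly accessible regions in separate sets.

3. Intersect **both** the caQTLs and the tested, non-associated SNPs with each set. Filtering only the caQTLs can produce false hits for whichever motifs that cell type's regions normally contain.

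4. Calculate delta as the more open allele's motif score minus the less open allele's score. Mark absolute values above 2 as altered, and check adjacent thresholds because the scale depends on the scorer.

5. Use Fisher's exact test to compare the altered proportions of caQTLs and controls. Adjust over all motif and set combinations, and group similar motifs. Review minimum-count filters, which can discard real signals resting on a few dozen caQTLs.

6. Add each motif's deltas across the set's caQTLs. A positive sum associates it with opening, and a negative sum with closing. Keep the original pooled results for broad factors.

Verification: Expect modest significance. Regions carrying caQTLs that alter a new motif should be preferentially open in cells expressing its candidate factor. Confirm the protein and its role by binding or perturbation assays.

If nothing changes: The relevant caQTLs may have gone undetected in bulk, and regrouping cannot restore them. Support for this remedy is still narrow, so judge it against your existing matched analysis.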